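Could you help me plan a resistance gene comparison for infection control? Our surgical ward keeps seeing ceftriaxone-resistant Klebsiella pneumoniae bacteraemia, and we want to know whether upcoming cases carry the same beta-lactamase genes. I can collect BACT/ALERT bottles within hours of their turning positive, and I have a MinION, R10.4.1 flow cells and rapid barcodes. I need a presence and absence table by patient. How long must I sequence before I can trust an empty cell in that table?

A table built after a fixed run time can show genes as absent simply because the flow cell died before covering them. You need about 25× coverage per organism, and reaching it depends first on clean DNA.

For that reason, leave out host depletion. Human DNA makes up only around 30–40% of bases from a positive bottle. Calling that fraction h, removing all of it improves yield by 1/(1−h), roughly 1.6-fold. In exchange, you risk impure libraries that ruin the run for every patient.

1. Take 1–1.5 mL of broth within a day of flagging, and set up a negative control.
2. Go straight into the QIAamp BiOstic Bacteremia protocol. Keep its own pelleting, bead beating and inhibitor removal, but put no blood-clearing step ahead of it.
3. Quantify by fluorometry. Require A260/230 of at least 2.2 and A260/280 of at least 1.8, since the latter alone can look fine in unusable DNA.
4. Clean failing extracts with 1.8× AMPure XP beads, remeasure, and omit any that fail again.
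5. Barcode 200 ng each, pool about 12, and watch pore survival after loading. Leave adaptive sampling off.
6. Filter human reads in software and confirm the species against routine culture.
7. Divide each patient's Klebsiella bases by the genome size. For 5.5 Mb, 25× requires about 140 Mb. Allow 15–20 hours.
8. Search for resistance genes, entering "undetermined" for any gene not found in a sample below that coverage. Keep phenotypic susceptibility testing alongside the table.

The purity cutoffs are rules of thumb, and it is better established that depletion is unnecessary than that it does harm. Measure h in your first bottles. If human DNA really is what keeps you below 25×, try depletion on split samples, using separate flow cells, and compare microbial bases per hour.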